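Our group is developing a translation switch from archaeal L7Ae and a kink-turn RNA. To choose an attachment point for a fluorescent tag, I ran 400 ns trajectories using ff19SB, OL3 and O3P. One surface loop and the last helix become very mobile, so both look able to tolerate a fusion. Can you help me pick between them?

Hold off on cloning, because that water and force field pairing can create such mobility by degrading the fold, usually beginning at loops, termini or metal sites. Look for lost helix and packing contacts in both candidates.

Then repeat with two fixed-charge setups, SPC/E with ff14SB/OL3 and OPC with ff19SB/OL3. Record kink-turn tertiary contacts and L7Ae-RNA contacts from start to finish, as OPC sometimes fails only beyond 500 ns. These warnings rest on limited evidence, so let your reruns decide, favoring a site that stays flexible in both while the complex holds.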